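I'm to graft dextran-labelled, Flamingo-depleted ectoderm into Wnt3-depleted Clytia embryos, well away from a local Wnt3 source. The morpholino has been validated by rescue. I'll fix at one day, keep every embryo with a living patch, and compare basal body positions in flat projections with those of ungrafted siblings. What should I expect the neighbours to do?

Off-target knockdown is the obvious worry, but the rescue addresses that. I'm less happy that my controls receive nothing, because whatever an addition does merely by being there gets booked to its special property. In protein melting assays, a small shift can seem to locate a drug's binding site, yet plain detergent can give the same pattern, probably by sticking weakly to greasy surfaces.

My addition is a lump of tissue. In Clytia, an incompletely integrated graft can act as an aboral pole and turn distant cells without Flamingo knockdown, probably through strain or altered adhesion. Projections would hide the bulge, and I'd exaggerate Flamingo's reach.

So I'll add matched control grafts, image cortical actin in uncompressed embryos, and score side views before looking at basal bodies. Protrusions, rosettes and patches ringed by elongated cells get analysed separately. Around flush grafts, the limited evidence predicts reversal on the aboral side, with oral and lateral neighbours spared. I'll also record distance from the Wnt3 source, since proximity masks that reversal.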